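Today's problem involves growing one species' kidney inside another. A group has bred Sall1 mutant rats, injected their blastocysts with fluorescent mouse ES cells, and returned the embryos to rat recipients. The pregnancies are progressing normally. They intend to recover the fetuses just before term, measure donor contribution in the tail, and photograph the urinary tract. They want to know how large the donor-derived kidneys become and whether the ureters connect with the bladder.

Some of you will want to bring that dissection forward, so remember where the early deadline comes from. It belongs to mouse embryos carrying rat cells. Those cells are poor kidney colonisers, so they must make up about a third of the tail before rescue occurs, and that burden appears incompatible with life after E14.5. In that pairing, a late look misses the rescued animals.

Now read the direction of this experiment. The embryo is a rat, and the cells are mouse. Mouse cells can fill the empty nephron niche in a rat, and those chimeras can develop to term. The deadline does not apply, and the group should keep its date. Final fetal kidney size can only be measured late anyway.

At dissection, they should record viability, establish host genotype and count kidneys in every fetus. They divide nulls with kidneys by live null chimeras to obtain the rescue rate. Then they compare kidney size with that of non-null littermates, allowing for body weight, and trace each ureter to the bladder.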